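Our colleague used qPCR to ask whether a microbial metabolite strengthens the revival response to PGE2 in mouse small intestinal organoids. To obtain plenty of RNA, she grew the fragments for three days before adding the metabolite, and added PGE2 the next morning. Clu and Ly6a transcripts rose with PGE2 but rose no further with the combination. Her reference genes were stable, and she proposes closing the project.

Data like these arise either when a compound is inactive or when it arrives after the activity it supports has faded. Plated fragments turn on YAP by themselves for roughly 72 hours. An enhancer that merely extends this activity has little to work with afterward, whereas PGE2 can still induce revival genes. Both explanations therefore predict her successful control.

She should repeat the same concentration earlier, pooling wells to get enough RNA. Metabolite or vehicle should go in on Day 1 and be renewed with or without 500 nM PGE2 on Day 2, with all wells lysed on Day 3. Parallel wells with 500 µM melatonin would show whether potentiation is detectable. Using linear relative expression, she should look for a consistently positive (combination − PGE2 alone) − (metabolite alone − vehicle) across biological replicates.

Early dosing may not rescue this metabolite, as the timing requirement is established only for high-dose melatonin. Daily nuclear YAP staining through Day 4 and an equally long late treatment would test the explanation. The project should stay open meanwhile.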